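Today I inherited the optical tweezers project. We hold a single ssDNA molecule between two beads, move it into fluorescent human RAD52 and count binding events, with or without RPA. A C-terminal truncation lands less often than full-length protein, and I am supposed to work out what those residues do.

Fewer landings could just mean more closed rings. Truncation can enrich them, and they can bind ssDNA some tenfold more weakly than open rings and lack RPA stimulation. Our gels, intact masses and CD would miss this. Reports conflict, and our stocks could be wholly closed, so I'll check each by high-resolution cation exchange, expecting open rings to elute earlier, and confirm by electron microscopy. Then I'll recount events using the same form of both proteins, preferably open, at equal ring concentrations. If the gap disappears, I'll suspect those residues control opening.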